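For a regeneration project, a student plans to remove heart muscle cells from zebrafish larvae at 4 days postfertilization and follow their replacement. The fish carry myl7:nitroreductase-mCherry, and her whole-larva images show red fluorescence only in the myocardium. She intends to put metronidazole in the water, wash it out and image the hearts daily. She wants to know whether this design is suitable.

1. Check the expression pattern first: which cells can activate the drug? Only heart muscle carries the enzyme, so the promoter already provides selectivity.

2. When would delivery route matter? If the driver also labeled the central nervous system, bathing would expose both populations. Caudal vein injection can then deplete heart cells without detectable retinal loss, possibly because the heart receives the drug first.

3. What should she do? With no second population to protect, she should bathe the larvae as planned, include vehicle and drug-treated nontransgenic controls, and confirm cardiac cell loss.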